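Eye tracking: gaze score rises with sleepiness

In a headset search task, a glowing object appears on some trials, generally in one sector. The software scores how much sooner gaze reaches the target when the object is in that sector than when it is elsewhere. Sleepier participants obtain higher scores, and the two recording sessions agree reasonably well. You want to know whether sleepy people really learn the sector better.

They may simply be more distractible, leaving more delay to suppress. Retrieve the trials with nothing glowing and subtract their mean latency from that of glow-elsewhere trials withheld from the original score. Partial this capture measure out of the sleepiness correlation.

Agreement between sessions can also depend on a few extreme people. Plot session against session, flag bivariate outliers with robust distances, and report reliability and correlations with and without them. Claim better learning only if the link outlasts both checks. Eye tracking has not been shown to cure either problem.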